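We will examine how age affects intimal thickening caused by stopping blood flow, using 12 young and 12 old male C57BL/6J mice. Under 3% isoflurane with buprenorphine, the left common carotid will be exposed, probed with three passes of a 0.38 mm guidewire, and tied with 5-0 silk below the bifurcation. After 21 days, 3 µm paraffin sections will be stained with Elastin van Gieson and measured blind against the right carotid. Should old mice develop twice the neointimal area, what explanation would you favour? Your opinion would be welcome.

The tempting explanation is that old arteries respond more strongly to stopped flow. However, the left carotid receives two insults. A 0.38 mm guidewire is close to the luminal diameter of a mouse common carotid, so three passes will strip endothelium and probably stretch and damage the media. This is itself a standard way of producing neointima, through platelet deposition, inflammation and smooth muscle migration and proliferation.

Ligation alone largely preserves the endothelium, whose response to altered shear is central to that model. Here much of that layer is removed, and stagnant blood lies against a thrombogenic surface. Organised thrombus may consequently be measured as neointima at day 21. Age differences in repair or thrombosis could plausibly account for a whole twofold effect, and the untouched right carotid cannot separate these from a response to flow.

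The favoured explanation would be an age-dependent response to wire injury under stasis, plausibly slower endothelial recovery with more inflammation and thrombus organisation. The result would not establish that age enhances thickening caused by flow cessation. To answer that question, omit the wire and ligate only, sampling at fixed distances from the tie. If the wire is retained, add ligation-only and wire-only groups at both ages, with endothelial and fibrin staining.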